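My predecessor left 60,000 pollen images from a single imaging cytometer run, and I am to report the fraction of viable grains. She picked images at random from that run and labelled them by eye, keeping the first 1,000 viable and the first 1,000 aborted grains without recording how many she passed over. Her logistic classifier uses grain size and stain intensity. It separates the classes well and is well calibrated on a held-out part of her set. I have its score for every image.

Data like these arise when someone fills equal quotas to train a classifier. The scores then carry a built-in 50% prevalence, so their plain average will be pulled towards one half. Expectation-maximisation is the standard correction.

That correction goes wrong when the target material comes from another site, instrument or preparation, because changes in how each class looks get read as changes in its share. In that case I would need a fresh, representative labelled sample. Here, though, her grains were picked at random from the very run I am counting. The plants, stain and optics are the same, and the quotas altered only the class proportions. I can go ahead.

I will start with a viable fraction π of 0.5. For each original score p, I will compute q = πp/[πp + (1 − π)(1 − p)], replace π with the mean of q, and repeat until it stops moving. I will report that value with a bootstrap interval, refitting the classifier in each resample so that training uncertainty is included.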